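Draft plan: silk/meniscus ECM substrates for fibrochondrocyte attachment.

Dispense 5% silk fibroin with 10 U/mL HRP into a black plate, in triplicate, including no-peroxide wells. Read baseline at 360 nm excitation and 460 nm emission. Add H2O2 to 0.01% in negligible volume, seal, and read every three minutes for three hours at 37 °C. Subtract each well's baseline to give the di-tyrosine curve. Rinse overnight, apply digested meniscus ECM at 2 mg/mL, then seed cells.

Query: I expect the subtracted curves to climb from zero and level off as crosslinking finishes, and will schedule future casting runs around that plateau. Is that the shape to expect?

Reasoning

The curve depends first on whether enough di-tyrosine forms. Fibroin contains about five tyrosines per hundred residues, so a 5% solution supplies roughly 30 mM tyrosine, while 0.01% peroxide is about 3 mM. Excess peroxide can inactivate HRP, but this amount with 10 U/mL enzyme is within the usual range for silk gelation. Product should therefore accumulate and then slow as peroxide or accessible tyrosine runs out.

The optics come next. Di-tyrosine is excited best near 315 nm and emits near 410 nm, so the chosen settings sample the tails of its spectra. That costs sensitivity, especially with narrow bandwidths, but the product should be abundant enough to give a rising signal.

A falling or negative curve would require a substantial starting fluorescence that is lost during the reaction. Meniscus ECM could complicate matters through its own fluorescence and turbidity, but it is applied only after the readings and the rinse. Silk has some background of its own, yet newly formed crosslinks should outweigh modest changes in it. The negligible addition volume rules out a dilution step, and sealing limits evaporation. Warming to 37 °C could cause a small early dip, which the no-peroxide wells would also show. Those wells would similarly reveal photobleaching or drift, and beta-sheet formation is usually too slow under these conditions to dominate a three-hour run.

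The expected shape is thus very likely correct: a rise from about zero, perhaps after a brief lag, followed by a plateau, probably within the three hours. The plan can go ahead as written, and the observed plateau is a reasonable marker of the end of enzymatic crosslinking for scheduling casts of the same formulation.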